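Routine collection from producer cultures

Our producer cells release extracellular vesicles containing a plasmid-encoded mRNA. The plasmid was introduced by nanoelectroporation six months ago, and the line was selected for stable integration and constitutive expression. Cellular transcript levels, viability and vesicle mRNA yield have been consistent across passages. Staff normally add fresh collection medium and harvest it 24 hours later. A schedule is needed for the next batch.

1. Check when the cells were last porated. In the hours after a pulse, vesicle mRNA can peak early and fall despite continued expression, making late harvests poor. This line was pulsed months ago, so that transient response is long over.
2. Add fresh medium at the usual density and harvest after 24 hours. There is no recent pulse to time the collection from, and the established schedule gives consistent material.
3. Record transcript copies, particle number and viability as usual, because these confirm that the batch matches earlier ones.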